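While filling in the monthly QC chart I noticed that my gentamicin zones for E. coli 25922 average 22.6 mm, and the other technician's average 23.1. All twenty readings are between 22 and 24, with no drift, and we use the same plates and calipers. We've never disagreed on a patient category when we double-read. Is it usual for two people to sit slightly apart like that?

Yes, it's entirely usual. A zone edge is a judgement, and each reader settles on a slightly different point as the place where growth stops. Small personal habits in lighting, plate angle or inoculum preparation can easily add up to half a millimetre, which is less than the whole millimetre to which zones are reported.

Your figures are good ones. The range for gentamicin 10 µg with E. coli ATCC 25922 is 19 to 26 mm, and the EUCAST target is 22 to 23 mm, so both of you are essentially on target. Twenty readings within 22 to 24 mm, with no drift and no disagreement on patient categories, show a well-controlled method.

There's no need for corrective action, separate charts or an attempt to make your averages match. Sign off the month as usual, and keep the double-read results, since they make useful evidence of reader agreement for your competency records.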